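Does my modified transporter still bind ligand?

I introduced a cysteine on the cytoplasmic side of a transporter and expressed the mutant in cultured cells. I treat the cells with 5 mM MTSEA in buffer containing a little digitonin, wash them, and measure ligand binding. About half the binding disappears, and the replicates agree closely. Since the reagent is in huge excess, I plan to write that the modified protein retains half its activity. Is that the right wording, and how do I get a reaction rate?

The detail that matters is "a little digitonin." Your cysteine lies behind the plasma membrane, so the detergent may be deciding how much protein reacts. Inhibition is the fraction modified times the fractional effect of modification. Your result fits half the transporters being fully blocked just as well as all being half blocked. MTSEA is called permeant, but even millimolar amounts can leave an internal cysteine untouched. Settle access first.

1. Keep binding as your readout, because uptake collapses in permeabilized cells. Subtract the signal remaining with a saturating competitor, and exclude intracellular fluorescence if you image.
2. Cross 1 μM to 5 mM MTSEA with digitonin from zero to beyond 25 μg/mL. Treat for five minutes, wash, and measure binding. Normalize each curve to cells given the same digitonin without MTSEA.
3. Take the lowest digitonin dose that gives maximal inhibition while preserving binding. Detergent alone should nearly abolish substrate accumulation but leave most membrane binding. This dose must be found in your own cells.
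4. Test the parent construct lacking the cysteine at that dose. Some inhibition is acceptable if its reaction is far slower, say a hundredfold.
5. Calculate k = ln(2)/(t × IC50), with t in seconds and IC50 in molar units.
6. If you later compare conformations, add ligands or change ions only during modification, then wash into a common assay buffer. A faster reaction suggests a more open cytoplasmic pathway.

Consider your proposed wording only if inhibition levels off short of completion with both more detergent and more MTSEA. Do not assume MTSET can substitute, since that larger reagent may fail even in permeabilized cells. Finally, even complete loss of binding would not show that the residue contacts substrate.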